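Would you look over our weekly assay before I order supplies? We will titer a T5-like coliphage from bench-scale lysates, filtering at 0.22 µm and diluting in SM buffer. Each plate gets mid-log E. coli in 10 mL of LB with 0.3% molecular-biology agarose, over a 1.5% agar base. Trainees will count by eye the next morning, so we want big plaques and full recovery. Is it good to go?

One ingredient gives me pause. You have chosen a low percentage, presumably for softness, but of a material that sets firmly even when dilute. For anything that must migrate before it can be noticed, what probably matters is how much the gel resists it, and the weight of powder is a poor guide to that across materials.

In your plates the migrant is the phage, and the agarose undoes much of what dilution should buy you. Expect plaques under 2 mm where agar would give over 3 mm, and about a third fewer. Your trainees would have a harder job, and every lysate would look weaker than it is.

Order plain bacteriological agar and use 3 g per liter. Don't drift back to the familiar 0.5–0.75%, which can cost you severalfold in titer. Let the overlays set level for half an hour at about 20 °C. Before the weekly runs begin, put one dilution series into 0.2%, 0.3% and 0.5% agar, in duplicate, in three separate trials. If 0.2% yields no higher count than 0.3%, you have reached the plateau and can make 0.3% permanent.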